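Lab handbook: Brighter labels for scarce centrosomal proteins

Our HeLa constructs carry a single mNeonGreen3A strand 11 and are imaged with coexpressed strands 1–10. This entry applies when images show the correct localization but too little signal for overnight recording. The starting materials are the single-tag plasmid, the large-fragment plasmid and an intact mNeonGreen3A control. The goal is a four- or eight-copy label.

1. Cut every repeat back to residues 1–13. Four full-length copies barely outshine one, probably because they self-associate. The discarded aspartate and two methionines contribute little to folding, and the methionines join a predicted, unconfirmed hydrophobic cluster.

2. Prepare variants with one or two aspartates ending each repeat, with and without tyrosine in place of phenylalanine 12. Charge and polarity may keep neighbors apart, but not every edit helps.

3. Join the repeats with five-residue glycine-serine spacers and fuse them to histone H2B, because unfused arrays are dim.

4. Screen complete arrays beside the native array, since good single tags can repeat badly. Include single copies and intact protein as controls.

5. Transfect a fourfold excess of marked large-fragment plasmid at constant total DNA, so that partner is plentiful. Express a reference fluorophore from the tag's transcript to correct for expression.

6. In marker-positive cells, calculate B as the median green-to-reference ratio and gain as B(n)/B(1). Compare B with intact protein too, because weak single tags inflate gain.

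7. Confirm an unchanged emission spectrum and inspect highly expressing cells, since long arrays can still aggregate.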